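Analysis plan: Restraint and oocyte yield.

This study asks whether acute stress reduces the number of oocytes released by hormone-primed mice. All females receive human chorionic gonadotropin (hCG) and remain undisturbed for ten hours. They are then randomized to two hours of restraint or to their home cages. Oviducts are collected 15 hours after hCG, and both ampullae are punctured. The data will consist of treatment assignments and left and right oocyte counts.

Ampullary counts can mislead when a treatment advances ovulation enough for oocytes to move further down the oviduct before collection. That is a concern when mice are stressed early on proestrus and dissected the next day, and it calls for searching the whole duct. Here, restraint starts only five hours before collection. Even oocytes released at the first moment of restraint would still be in the ampulla, so ordinary ampullary counts are appropriate.

An observer unaware of treatment will count the oocytes, and the two sides will be summed to give one value per mouse. We will confirm that controls have swollen ampullae containing cumulus-enclosed oocytes. Mice with counts of zero will stay in the analysis, while samples lost through dissection damage will be reported as missing.

The primary result will be the difference in mean count between groups, with a 95% confidence interval. We will compare the proportions with any oocytes using Fisher's exact test. Conclusions will concern ovulation by 15 hours after hCG, since later release is not observed.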